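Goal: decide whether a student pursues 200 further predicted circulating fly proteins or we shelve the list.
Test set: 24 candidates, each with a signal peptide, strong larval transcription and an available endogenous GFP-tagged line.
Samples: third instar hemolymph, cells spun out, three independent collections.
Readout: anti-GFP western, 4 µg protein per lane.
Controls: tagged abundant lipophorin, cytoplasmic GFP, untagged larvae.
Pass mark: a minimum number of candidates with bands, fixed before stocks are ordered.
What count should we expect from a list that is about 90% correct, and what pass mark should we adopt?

A band will mean that a tagged protein is plentiful enough in 4 µg of cell-free hemolymph for your antibody to see it. You want the absence of a band to mean that the prediction was wrong. That follows only if a protein that really circulates nearly always clears the detection limit.

The controls mostly protect the interpretation of positives. Untagged larvae reveal nonspecific bands, cytoplasmic GFP reports leakage from cells, and three collections guard against a bad bleed. Lipophorin shows that the blot works, but it is among the most abundant proteins in hemolymph and says little about scarce ones.

Third instar hemolymph is dominated by storage proteins and lipophorin, so 4 µg represents something like a tenth of a microlitre. A 50 kDa protein circulating at one nanomolar would contribute about five picograms, which an ordinary western could easily miss. Strong transcription does not close that gap, because the source tissue may be small and the protein may be rapidly cleared, captured by tissues or cleaved from its tag.

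A list that is 90% correct would put about 21.6 true circulating proteins among your 24, but the expected band count is that number multiplied by the fraction you can detect. At 80% detection it is about 17, and at 30% it is about six. Six is also what a list only 30% correct would give with a sensitive assay. The stated facts therefore supply no expected count, and a mark near 20 could easily shelve an excellent list.

Before fixing the mark or ordering candidates, run the same blot on about ten endogenously tagged proteins already known to circulate, chosen to resemble your candidates in transcription and without favouring abundant ones. If nine or ten appear, expect roughly 19 candidate bands and adopt a mark of about 14, allowing for uncertainty in both small samples. If appreciably fewer appear, enrich by GFP pull-down from a larger volume and recalibrate before letting missing bands decide the student's project.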